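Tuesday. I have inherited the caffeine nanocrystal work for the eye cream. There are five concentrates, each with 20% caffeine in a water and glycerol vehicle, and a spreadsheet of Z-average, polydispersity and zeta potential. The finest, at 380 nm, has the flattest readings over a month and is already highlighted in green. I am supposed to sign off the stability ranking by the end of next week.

What could this spreadsheet miss? Caffeine is fairly soluble, so fine particles can dissolve and feed big crystals, faster when warm. A scattering measurement on a diluted aliquot could overlook those entirely, and zeta potential only tells me about clumping. The green row might be the worst one. I need to see the material before I rank it.

I will remake all five tomorrow and photograph a set number of fields at 200× and 500×, using redispersed, undiluted drops. I must keep them from drying, or I will grow crystals myself. Anything with needles beyond 2 µm goes down as an initial failure and stays out of the storage comparison.

The rest get ten days, sealed, at room temperature and 40 °C, followed by another look. For parallel sizing I need caffeine-saturated diluent filtered at 0.1 µm. Needles overrule good numbers.

I will rank only clean batches, then check the winner in new preparations and in the cream. If none is clean, I will try gentler milling and more steric polymer. My sign-off will make no shelf-life claim.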